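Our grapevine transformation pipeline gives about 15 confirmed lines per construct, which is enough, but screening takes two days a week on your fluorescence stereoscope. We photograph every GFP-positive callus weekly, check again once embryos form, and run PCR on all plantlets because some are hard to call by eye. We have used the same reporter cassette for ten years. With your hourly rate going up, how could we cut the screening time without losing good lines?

Drop the weekly photographs and screen once, when embryos form. Since every plantlet gets PCR anyway, the callus pictures probably change few decisions. For one batch, record what the embryo check alone would have kept and confirm that you still get your 15 lines.

The ambiguous plantlets may reflect a dim, older GFP, so check which variant you have. Meanwhile, score root tips through a bandpass filter to avoid chlorophyll background.

For new constructs, trial a brighter reporter such as tdTomato or mNeonGreen under a ubiquitin promoter. That may let you screen closed plates at your own bench with an LED lamp and filter glasses, booking the stereoscope only for doubtful cases. Compare it with your old cassette in embryos and plantlets before switching, since some variants fade as callus differentiates in cotton, though grapevine may differ. Keep the final PCR, since dim lines can still express your gene well.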